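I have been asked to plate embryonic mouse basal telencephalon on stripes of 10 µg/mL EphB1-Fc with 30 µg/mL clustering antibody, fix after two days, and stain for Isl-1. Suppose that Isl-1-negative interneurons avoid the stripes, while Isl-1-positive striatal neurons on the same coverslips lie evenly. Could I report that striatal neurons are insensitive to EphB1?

Inactive protein is the obvious worry, but the interneurons' avoidance would dispose of that. What bothers me is letting one cell type certify the test for another. Anything below its own threshold looks like nothing, so "less" gets recorded as "none". Flow staining that finds LRRK2 in human immune cells can make normal mouse cells look like knockouts, probably just because they hold less of it.

Here the shortfall would be in the stimulus, and I would wrongly deny striatal neurons a response. With EphB1, stopping them happens to take more protein than repelling interneurons, and they accumulate only on the richer stripes.

I will therefore make 50 µg/mL with 80 µg/mL antibody my main condition, keeping the original alongside. Each gets an Fc control matched in molarity and antibody, and I will count the populations separately before calling either insensitive.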